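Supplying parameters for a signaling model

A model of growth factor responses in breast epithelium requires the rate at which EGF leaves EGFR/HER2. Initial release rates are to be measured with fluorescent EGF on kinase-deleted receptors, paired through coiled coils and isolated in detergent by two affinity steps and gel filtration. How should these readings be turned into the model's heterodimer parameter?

Establish composition first. Despite this purification, roughly half the dimers seen by cryo-EM can be EGFR homodimers, whose ligand release would enter the model under the wrong name. Particle counts may differ from solution proportions, so measure the pool's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is f = 2/(R + 1). Assay EGFR homodimer under matched conditions and express all initial rates per dimer. For independent contributions, base the parameter on k_hetero = [k_obs − (1 − f) × k_homo]/f.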